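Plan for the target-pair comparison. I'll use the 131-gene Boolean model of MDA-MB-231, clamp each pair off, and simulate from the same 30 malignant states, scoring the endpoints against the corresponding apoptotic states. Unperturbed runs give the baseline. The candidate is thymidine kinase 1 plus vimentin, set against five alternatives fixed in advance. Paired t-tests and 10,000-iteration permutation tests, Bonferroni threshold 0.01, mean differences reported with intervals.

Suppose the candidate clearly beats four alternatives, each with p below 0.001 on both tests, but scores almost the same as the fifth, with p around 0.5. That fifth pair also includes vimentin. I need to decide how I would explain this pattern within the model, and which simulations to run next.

Because every pair starts from the same 30 states and is scored against the same references, differences in starting difficulty are handled well by your pairing. One thing that does not automatically cancel is the direct contribution of the clamps. A gene forced off earns credit if it is off in the apoptotic reference, even when nothing downstream changes. With an equally weighted score, however, that contributes at most two of 131 nodes, or about 1.5 percentage points. It would matter only if your winning margins were that small, and rescoring the existing endpoints without the clamped genes will show this.

The other risk is reading p around 0.5 as proof that the two vimentin pairs are equivalent. The interval on their paired difference is what matters. If it is narrow compared with their advantage over the other four, treating them as practically tied is reasonable. Similar scores could still conceal different endpoints, so compare which nodes changed.

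The likeliest explanation within the model is that vimentin inhibition supplies most of the benefit, with thymidine kinase 1 adding little or being interchangeable with the other partner. The candidate would be better than four alternatives, but you would have no evidence that it is uniquely best or synergistic. If any of the four losing pairs also contains vimentin, that would point towards the partner mattering.

Next, clamp vimentin alone, thymidine kinase 1 alone and the fifth pair's other gene alone, using the same 30 states and scoring. If vimentin alone matches both pairs, it accounts for the tie. If both pairs beat it, both partners contribute, and you can compare each pair with its single-clamp effects and trace whether they converge on the same downstream nodes. Clamping the two partners together without vimentin, and pairing vimentin with several other genes, would then show how necessary vimentin is and how specific its partner must be.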